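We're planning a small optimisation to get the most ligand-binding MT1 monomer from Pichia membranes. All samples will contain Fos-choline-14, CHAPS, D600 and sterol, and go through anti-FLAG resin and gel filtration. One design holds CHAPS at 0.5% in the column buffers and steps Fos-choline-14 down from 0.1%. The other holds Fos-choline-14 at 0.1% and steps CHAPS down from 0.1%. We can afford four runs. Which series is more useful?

Best answer. Look at which ingredient each series treats as the foundation. One assumes that the protective detergent is harmless in bulk and that only the harsh one needs rationing. Yet a protective detergent can have its own cost, because it may leave membrane proteins in multi-copy particles, probably by dissolving their lipid only partly. If every condition is dominated by it, a whole screen can miss the useful range.

Your first series starts with five times as much CHAPS as Fos-choline-14, a mixture associated with MT1 oligomers or aggregates, and moves towards CHAPS alone, which gives active oligomers. You might see binding in all four runs, recover little monomer, and decide wrongly that active monomers are unobtainable.

Run the second series. Extract everything in 0.25% Fos-choline-14 with 0.1% CHAPS, then hold Fos-choline-14 at 0.1% on both columns, so that it always equals or exceeds CHAPS by weight. It supplies the micelles, leaving CHAPS free to act far below its own critical micelle concentration of roughly 0.5%. You could try 0.1%, 0.075%, 0.05% and 0.025% CHAPS. The first is known to preserve binding, while the others are exploratory. Score binding in the monomer fraction only, and choose the lowest CHAPS concentration that maintains it.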